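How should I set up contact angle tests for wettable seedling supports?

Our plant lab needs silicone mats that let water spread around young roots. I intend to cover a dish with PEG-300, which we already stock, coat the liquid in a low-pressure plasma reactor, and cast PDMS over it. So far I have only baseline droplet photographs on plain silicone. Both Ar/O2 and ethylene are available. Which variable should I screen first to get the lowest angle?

Screen liquid depth first. The plasma makes a wrinkled skin that has to survive under the PDMS, and it probably does so by resting its troughs on the dish bottom. With PEG-400, the useful depth is about 20–30 μm. Past roughly 50 μm the skin is incomplete, and you peel off ordinary hydrophobic silicone. A gas comparison on pipetted pools could therefore fail in every condition.

Those limits are not established for PEG-300, and the support explanation is an inference. Measure the peak-to-valley height of your skin's wrinkles, for example by optical profilometry, and begin a depth series below half that height.

To prepare each dish, treat it empty with Ar/O2 plasma so the liquid spreads, and record its weight. Add about 0.1 g of PEG per cm². Turn it so the opening points down at about 35° and let it drain under vacuum, which also removes dissolved gas. An hour is the starting point for PEG-400, but your less viscous liquid may need less.

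Weigh it again. The depth in micrometres equals 10,000 times the retained grams, divided by both the density in g/cm³ and the floor area in cm². Use your supplier's density, and remember that liquid on the walls inflates the answer. Vary draining time to build the series.

For the coating, start with argon, then about 200 nm of ethylene plasma polymer, then argon again. On PEG-400, Ar/O2 tends to leave patches even at the right depth. You want a continuous matte finish before pouring. Clear areas call for longer draining next time.

Once the mats are cured, peeled and rinsed, take angles in several places and check for infrared bands near 2860 and 3100–3650 cm⁻¹. Readings around 115° should send you back to the weights. Use fresh mats, since wetting can fade over months.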